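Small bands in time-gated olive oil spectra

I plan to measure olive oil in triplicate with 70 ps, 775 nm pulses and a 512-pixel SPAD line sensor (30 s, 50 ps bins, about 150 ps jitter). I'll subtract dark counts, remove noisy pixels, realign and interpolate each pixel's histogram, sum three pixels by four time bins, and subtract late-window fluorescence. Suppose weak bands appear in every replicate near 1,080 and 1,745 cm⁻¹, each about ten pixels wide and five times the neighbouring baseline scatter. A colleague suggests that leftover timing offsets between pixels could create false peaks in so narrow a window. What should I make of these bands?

Your colleague's mechanism is real. Your 200 ps window sits on the rising fluorescence, so a residual offset of 10 ps could change a pixel's counts by several percent. That error would repeat in every replicate, and late-window subtraction would not fully cancel it.

However, offsets left after aligning each pixel should mostly vary from one pixel to the next. They would produce spikes about three pixels wide after summing, and they already contribute to the baseline scatter you measured. To mimic your bands, about ten adjacent pixels would need to share an error five times that scatter, in two separate places. Shared readout blocks can give correlated offsets, but individual realignment should largely remove those too.

The errors would also have to land just where olive oil has known weak Raman bands, which is very unlikely by chance. The same argument counts against uneven pixel sensitivity, which your late-window subtraction should also largely cancel if it uses the same pixels.

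I would read these as real Raman bands of the oil's triglycerides, assigning 1,080 cm⁻¹ to C–C stretching of the acyl chains and 1,745 cm⁻¹ to ester C=O stretching. Your existing spectra should also show the stronger bands near 1,300, 1,440 and 1,655 cm⁻¹, which will confirm the wavenumber axis. Residual timing error may slightly affect the measured heights, but it is no reason to doubt the bands or change your plan.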